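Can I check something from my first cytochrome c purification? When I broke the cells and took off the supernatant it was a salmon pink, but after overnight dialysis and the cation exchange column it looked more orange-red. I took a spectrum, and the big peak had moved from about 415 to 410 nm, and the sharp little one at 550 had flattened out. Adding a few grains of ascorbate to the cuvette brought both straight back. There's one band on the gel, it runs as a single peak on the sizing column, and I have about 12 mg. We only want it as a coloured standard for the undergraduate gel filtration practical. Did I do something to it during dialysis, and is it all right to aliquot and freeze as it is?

Your protein is fine, and you can aliquot and freeze it as it is. It simply oxidised in air, which is normal during overnight dialysis and chromatography. Reduced cytochrome c is salmon pink, with peaks at about 415 and 550 nm, while the oxidised form is more orange-red, peaks near 410 nm and lacks the sharp 550 band. Getting both back with ascorbate shows that the haem is behaving properly, and your single band and single peak show that the prep is clean and uniform.

Both forms run essentially the same on a sizing column, so there is no need to add ascorbate to the stock. It would only reoxidise over time.

Make aliquots sized for one practical, ideally at 2 to 5 mg/mL so that the band stays easy to see as it spreads. Snap-freeze them and store at −80 °C, or at −20 °C if that is what you have. On the day, thaw what you need and spin it briefly. Around 0.2 to 0.5 mg per small column is usually plenty, so you have enough for roughly 25 to 60 runs.

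Include about 150 mM NaCl in the students' running buffer, because cytochrome c is positively charged and can stick to the resin and elute late in low salt. If they measure their fractions, have them read at 410 nm.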